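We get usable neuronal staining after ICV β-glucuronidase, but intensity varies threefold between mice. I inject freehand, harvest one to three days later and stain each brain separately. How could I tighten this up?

My first suspect is the freehand injection, although your harvest window and separate staining runs both add to the spread. I'd fix all three in the next cohort, since the last two cost almost nothing.

- Partial misses and reflux change the delivered dose. Use a stereotaxic frame, starting in adults at about 0.4 mm behind bregma, 1.0 mm lateral and 2.3 to 2.5 mm below the skull. Infuse 5 µL at 0.5 to 1 µL per minute, wait five minutes and withdraw slowly. Check coordinates with dye in a cadaver of the same genotype, because MPS VII skulls are shaped differently. If you must stay freehand, sleeve the needle with tubing as a depth stop.

- Enzyme spreads and clears between days one and three, and neuronal staining may still be rising. ICV β-galactosidase takes about two days to show in hippocampal neurons, though your enzyme may differ. Harvest everyone at 48 hours unless your own brains favour another day, with identical perfusion and a timed postfixation, such as two hours in cold 4% PFA, because fixation also costs activity.

- Staining solutions differ between runs, particularly if you use hexazotized pararosaniline. Bank the brains at minus 80°C, cut matched levels at one thickness and stain them together in one fresh mix. Stop before the strongest sections saturate, and include wild-type and untreated knockout sections.

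You can find the main culprit before using more mice. Restain spare sections from your strongest and weakest brains side by side. If the gap closes, it was staining. If it persists, plot intensity against harvest day and inspect the needle tracks. An intense patch around the track with little along the ventricular lining indicates a miss, while a good injection usually labels the opposite ventricle too.

For scoring, keep the illumination fixed, measure the same regions blind, excluding vessels, and average three or four sections per mouse. Write down your rule for excluding misses beforehand.

Some spread will remain. If it still obscures your comparison, assay unfixed tissue from one hemisphere with 4-MU-glucuronide for the numbers, and use the stain to show which cells contain enzyme.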